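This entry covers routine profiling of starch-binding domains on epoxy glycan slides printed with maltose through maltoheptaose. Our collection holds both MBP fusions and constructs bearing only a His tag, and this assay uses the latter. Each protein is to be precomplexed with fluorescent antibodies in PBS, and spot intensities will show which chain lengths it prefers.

1. Confirm the construct on the tube label. MBP fusions need 10 mM maltotriose during binding and competitor in the washes, because maltose leaves tag signals on maltotriose and longer chains. These preparations contain no MBP, so they need neither sugar.
2. Bind and wash in the ordinary sugar-free buffers, since a competitor could suppress the binding you want to measure.
3. Include the usual antibody-only array to reveal detection background.
4. Subtract that background and read reproducible maltodextrin signals as the domain's own chain-length preference.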